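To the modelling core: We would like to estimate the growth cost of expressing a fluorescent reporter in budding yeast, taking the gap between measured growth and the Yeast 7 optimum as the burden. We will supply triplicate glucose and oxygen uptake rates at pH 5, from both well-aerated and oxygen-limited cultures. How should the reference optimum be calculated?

Thanks for the outline. Your quantity is a difference from a computed ideal, so any flaw in that ideal gets attributed to the cells. Maximization favours flattering flaws: once real pathways reach their limits, the solver recruits whatever unrealistic ones improve its score.

Yeast 7 does this at high glucose-to-oxygen ratios, using an internal loop. Your reporter would seem especially costly under oxygen limitation even if it cost nothing.

We suggest fixing glucose (r_1714) and oxygen (r_1992) at the measured rates, entered as negatives, and also setting r_1117 to (0, 0) throughout. This is the unsupported mitochondrial aspartate transport on which the loop relies. Please include a reporter-free strain so that we can check the baseline. If its growth is still overpredicted only at high ratios, we will look for further loops in a flux-minimized solution before adjusting ATP maintenance.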